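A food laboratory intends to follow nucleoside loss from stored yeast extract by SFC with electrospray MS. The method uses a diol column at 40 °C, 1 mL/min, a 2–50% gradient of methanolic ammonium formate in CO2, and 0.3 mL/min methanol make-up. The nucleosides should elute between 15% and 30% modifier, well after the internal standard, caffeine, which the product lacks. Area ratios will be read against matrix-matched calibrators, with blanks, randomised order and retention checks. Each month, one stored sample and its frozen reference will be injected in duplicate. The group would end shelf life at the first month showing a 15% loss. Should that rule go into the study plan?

Follow one injection into the source. Caffeine arrives early, in mostly CO2, and sprays largely from the make-up methanol. The nucleosides arrive later, with 0.15 to 0.3 mL/min of modifier added to that liquid, more ammonium formate, and whatever salts and polar material the yeast extract releases from the diol column. They meet a different spray at a different moment. Caffeine will correct for injection volume, but it cannot report a fluctuation confined to their part of the gradient, and dividing by its area adds its own noise.

Your controls deal with several other worries. Blanks reveal carryover, retention checks guard peak assignment, and randomisation keeps drift from favouring one sample. The product contributes no caffeine, and matrix matching corrects average suppression. Running the frozen reference alongside also cancels most month-to-month changes in sensitivity. None of these removes scatter between successive injections, though, and that scatter goes straight into your decision.

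Suppose, purely for illustration, that the area ratio varies by 10% per injection. Averaging duplicates brings that to about 7%, but comparing two such averages returns it to 10%. An unchanged product would then show a 15% loss roughly one month in twenty, giving nearly even odds of a false ending within a year. At 3% scatter that danger would almost vanish, but nothing you describe establishes such precision. Following several nucleosides adds more chances to cross the line, and a single unusual package could do it however well the instrument behaves. Because the first crossing is final, a normal result the following month would never correct the mistake.

I would keep 15% as the limit but leave the rule out as written. Replace caffeine with isotope-labelled versions of the nucleosides that decide shelf life, added before extraction, so that each shares its analyte's preparation and spray. Then treat a first crossing as a trigger to analyse three more stored packages against independently prepared references. End shelf life at that month if their mean loss also reaches 15%, and otherwise continue the study.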